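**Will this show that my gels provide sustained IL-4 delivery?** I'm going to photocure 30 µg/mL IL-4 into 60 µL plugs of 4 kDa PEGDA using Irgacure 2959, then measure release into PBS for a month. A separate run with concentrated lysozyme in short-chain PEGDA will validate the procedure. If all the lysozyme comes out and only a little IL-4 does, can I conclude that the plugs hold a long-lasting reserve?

**Best answer:** No. Expect under 2% of that IL-4 to appear by ELISA, and you cannot count the remainder as a usable reserve. Radicals from the initiator probably damage it, and some may be tethered or trapped. The lysozyme run differs in protein, concentration and gel, so it validates nothing about IL-4.

Do this before committing a month:

1. Make a few plugs at 30 µg/mL and measure both release and activity on cells.
2. Assay IL-4 solutions left alone, exposed to light, mixed with unlit initiator, and given light plus initiator. If only the last loses signal, suspect the cure. If none does, retention in the gel remains possible.
3. Pass a known dilute sample through your buffer, tubes and storage, and fix any losses there.

If the cure or gel is implicated, try loading afterwards, following this recipe in full before adapting it:

1. Cure 100 µL blanks of 10% w/v 4 kDa PEGDA.
2. Give each five days in 5 mL PBS at 37 °C, then sterilise.
3. Incubate each in 500 µL of 2.2 µg/mL IL-4 for 24 hours at 37 °C.
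4. Transfer to 2 mL medium containing 10% fetal bovine serum, replacing it whenever you sample.

Roughly two-thirds of the estimated uptake should emerge within a week. Loading order is the likely reason for the improvement, but washing, medium, dose and load estimation also change, so run cured-in gels alongside in that same medium.

For a month of delivery, include 5% w/v 3-sulfopropyl acrylate potassium salt when making the blanks. Levels still decline, but stay above 1 ng/mL for about ten weeks instead of three. Using 1% barely helps.

Base your claim on active IL-4 actually collected, and keep the original plugs only if they supply enough.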